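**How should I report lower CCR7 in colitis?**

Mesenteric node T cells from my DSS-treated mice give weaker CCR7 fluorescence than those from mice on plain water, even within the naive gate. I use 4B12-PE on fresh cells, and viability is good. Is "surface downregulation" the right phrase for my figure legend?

**Best answer:** Weak fluorescence arises when receptors are scarce, but also when bound CCL19 obstructs 4B12, as can happen in inflamed nodes. Before choosing your phrase, split fresh cells from both groups. Mock-wash half and briefly strip half in ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize immediately, wash twice and stain identically. If colitis cells brighten to match washed controls whose signal holds up, write "reduced staining consistent with receptor occupancy." Labs disagree on this effect, so first check that 15–60 seconds safely restores staining on cells loaded with CCL19 on ice.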